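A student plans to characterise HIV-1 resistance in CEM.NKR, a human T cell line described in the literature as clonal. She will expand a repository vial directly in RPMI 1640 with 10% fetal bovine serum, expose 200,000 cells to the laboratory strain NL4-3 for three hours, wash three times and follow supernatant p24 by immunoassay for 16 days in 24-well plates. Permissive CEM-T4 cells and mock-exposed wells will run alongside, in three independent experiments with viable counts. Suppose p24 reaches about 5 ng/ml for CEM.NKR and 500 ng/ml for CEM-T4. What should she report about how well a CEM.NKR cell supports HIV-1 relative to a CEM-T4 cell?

Let's start with what the well measures, which is p24 summed over 200,000 starting cells and their descendants. The ratio is one to a hundred. To apply it to a single cell, we need the cells to be alike.

We can draw two cultures. In one, every cell supports HIV-1 poorly. In the other, roughly one cell in a hundred is as productive as CEM-T4 and the rest release almost nothing. Both could give 5 ng/ml, and the permissive minority could be larger if resistant neighbours slow its infection. Mock wells cannot separate these pictures, and viable counts would barely register the loss of a few percent of cells.

Does the word clonal settle it? It describes the line's origin, but this is a genetically unstable leukaemic line with a long passage history, and she is expanding the vial without recloning. A small minority would hardly matter for a strong signal. Here the signal is only 1% of the control, so a very plausible amount of variation could account for all of it.

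We also have sixteen days of spread. As a rough illustration, a threefold disadvantage per round becomes about eightyfold over four rounds, while exhaustion of the CEM-T4 culture could compress the gap. Even uniform cells would therefore not give us a per-cell ratio.

She should report that this CEM.NKR population yielded about a hundredfold less p24 than CEM-T4 in a spreading NL4-3 infection, without claiming that each cell is a hundredfold less permissive. The stock may well contain both strongly resistant and more permissive cells. To find out, she should derive subclones by limiting dilution and compare them with the parent, checking CD4 and CXCR4. A single-round assay with intracellular p24 staining would then separate the fraction infected from the output per infected cell.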